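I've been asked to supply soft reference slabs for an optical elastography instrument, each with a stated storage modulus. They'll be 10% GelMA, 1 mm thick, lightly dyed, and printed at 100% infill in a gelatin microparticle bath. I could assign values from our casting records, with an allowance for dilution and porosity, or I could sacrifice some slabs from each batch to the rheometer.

The first route lets one kind of sample speak for another. A benchmark carries its own makeup with it, so predictions lean toward the benchmark. Sequencing labs meet this when a culture-adapted bird virus gives plenty of viral reads, possibly through higher titer, and field isolates prepared identically give very few.

My flattering benchmark would be the casting. The prints probably take up bath particles that melt away into pores, however densely the nozzle travels. I'd label them too stiff, and a sound instrument would appear to read low.

An ordinary allowance gives about threefold softening, but bath-printed GelMA can fall more than 16-fold below its cast modulus, while swelling twice as much. So I'll sacrifice slabs. After removing the bath, I'll test 8 mm punches between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s, with castings alongside. I'll cover three independent batches, and label each with its own measured value.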